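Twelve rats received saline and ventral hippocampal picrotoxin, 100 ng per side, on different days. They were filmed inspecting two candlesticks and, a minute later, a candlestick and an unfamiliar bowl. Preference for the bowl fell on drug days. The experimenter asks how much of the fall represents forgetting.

Preference requires sampling, retention and fitness to perform. Ventral picrotoxin can reduce sampling and cause seizure signs in most unstressed rats, at the "subconvulsive" 150 ng or at 100 ng. Lower preference therefore cannot isolate retention.

So score the films for shakes, twitching and convulsions, compare sampling between treatments, and check whether (novel − familiar)/(novel + familiar) still falls without either confound. Otherwise, report confounded novelty preference and pilot lower doses.

Add muscimol controls, since dorsal inactivation can impair even one-minute recognition. Laboratories' findings vary, so verify both points locally.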